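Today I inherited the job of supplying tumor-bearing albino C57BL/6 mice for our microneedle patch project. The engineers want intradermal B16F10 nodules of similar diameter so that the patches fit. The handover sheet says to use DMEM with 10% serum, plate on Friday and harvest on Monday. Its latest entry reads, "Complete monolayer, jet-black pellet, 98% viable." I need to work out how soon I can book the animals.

That jet-black pellet is what stops me. These cells should spin down gray or white, and a complete monolayer tells me they outgrew their dishes over the weekend. Crowded B16F10 turns dark and dendritic, probably by differentiating, and makes tumors less well. The 98% only tells me that the cells keep dye out. If I trusted it, I could hand the engineers undersized nodules and bare flanks.

Could I rescue them by splitting thinly? Perhaps, since the change is not known to be permanent, but I won't stake mice on it. I'll thaw a vial, split first at 50–60%, and book the animals for three to five passages later. Every passage must stay under 80%, so the unattended weekend has to go. I'll measure the growth rate, seed accordingly, and add dishes for yield. Another black pellet means another thaw.

The evidence for color is thin, and these hosts are albino, so I'll photograph pellets and compare them with day 4 diameters. I want over 90% of mice above 2 mm.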